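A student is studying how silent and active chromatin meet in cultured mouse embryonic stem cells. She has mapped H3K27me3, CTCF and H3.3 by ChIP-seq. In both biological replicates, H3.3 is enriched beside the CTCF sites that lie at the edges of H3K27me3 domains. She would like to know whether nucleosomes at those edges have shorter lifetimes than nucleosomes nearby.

**1. Does her result suggest shorter lifetimes?**

No. It supports only H3.3 enrichment, which depends on variant choice as well as residence time. The genome-wide link with turnover can invert at particular sites. In fly cells, low-salt H3.3 peaks at dCTCF-bound H3K27me3 boundaries while new-histone labeling dips, yet both increase at GAGA factor sites. More replicates cannot distinguish these possibilities.

**2. Should she conclude that the mouse nucleosomes last longer?**

She cannot conclude that either. The fly evidence consists of averaged profiles from one cell line. It gives her reason to test the proxy, but does not establish the direction in mice.

**3. What would settle the question?**

She should metabolically label new histones in the same cells, for example by CATCH-IT. After aligning and orienting the edges, she should separate those with CTCF within 1 kb and compare labeling at the H3.3 peak with its flanks. She must account for occupancy, since fewer nucleosomes can mean less label. Non-boundary CTCF sites and known high-turnover sites provide comparisons.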